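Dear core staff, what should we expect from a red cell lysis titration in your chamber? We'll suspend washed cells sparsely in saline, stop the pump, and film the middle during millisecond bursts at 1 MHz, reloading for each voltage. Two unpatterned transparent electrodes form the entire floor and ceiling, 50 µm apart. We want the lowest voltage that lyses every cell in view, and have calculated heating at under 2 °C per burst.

Thermal rupture would be the usual concern, but that rise leaves a room-temperature sample far below 50 °C.

Testing motionless cells can mislead when the field herds them somewhere weaker. Over interdigitated strips, negative dielectrophoresis moves them onto the electrode centres, where they survive voltages that kill flowing cells. That requires a field gradient, however, and your continuous facing plates give a uniform field across the viewing area. There is no sheltered position to reach.

Expect little change at low settings, followed by a rising fraction of pale ghosts once the field is strong enough. The exact voltage depends on your cells and burst length. Go ahead with the pump stopped, count intact cells before and after each burst, and report the lowest setting that leaves none, along with the gap and burst duration.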